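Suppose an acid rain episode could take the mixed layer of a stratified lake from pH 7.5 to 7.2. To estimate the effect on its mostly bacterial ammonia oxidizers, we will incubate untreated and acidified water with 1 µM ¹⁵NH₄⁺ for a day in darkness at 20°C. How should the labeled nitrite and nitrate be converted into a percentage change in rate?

Measure ammonium's concentration and label fraction initially and finally in both treatments, and try calculating with each treatment's mean fraction. The reason follows from how label reaches the product.

At oxidation rate R and excess ammonium label fraction f(t), excess product ¹⁵N accumulates at R × f(t). After time T, a steady rate gives

P = R × T × f_mean.

The customary estimate divides by T × f₀, so

R_apparent = R × f_mean/f₀.

With equal starting fractions, the apparent acidified-to-control ratio is therefore the true ratio multiplied by f_mean,acid/f_mean,control. Greater dilution by unlabeled ammonium in acidified bottles would mimic inhibition in every replicate.

For at least one lake, this pH shift lowers R_apparent by 10–15%, yet ¹⁵NO₂⁻ isotope dilution shows no reduction. The algebra makes unequal dilution a candidate explanation without proving it.

To test it here, estimate f_mean ≈ (f₀ + f_end)/2 and compute R = P/(T × f_mean). If the difference vanishes, we will report corrected rates without claiming inhibition. If it persists, we will repeat the experiment with newly collected water.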